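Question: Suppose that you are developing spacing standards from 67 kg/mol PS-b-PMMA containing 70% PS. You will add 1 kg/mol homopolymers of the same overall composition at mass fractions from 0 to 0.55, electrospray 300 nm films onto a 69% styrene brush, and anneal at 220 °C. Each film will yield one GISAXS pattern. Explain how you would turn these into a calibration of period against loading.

Model answer: Converting a peak to a period requires knowing the orientation, and this series keeps one surface while replacing over half of the material on it. A boundary that favors one alignment for a pure substance may favor another once an additive concentrates there. Different reflections then enter the measured plane.

Here the additive is short homopolymer, which probably enriches at the substrate because chain ends favor a wall. An analyst who assumes vertical cylinders from the brush composition will take the strongest in-plane peak as the primary one, q*. For horizontal cylinders, however, that peak lies near (√3/2)q*. The calculated period would be about 15% too large, and the excess would pass for swelling.

Horizontal cylinders are indeed what to expect. Although a roughly 70% styrene brush suits vertical cylinders in neat copolymer, these heavily diluted films form horizontal cylinders or, with enough PMMA, mostly vertical lamellae. Total PS stays at 0.70 here, so the cylinder case applies.

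I would locate q* at loadings below about 0.2, where randomly oriented cylinders give a ring, and follow it upward through the series. I would assign a dominant in-plane peak near 0.87q* to horizontal cylinders, confirm this on a cross section at high loading, and plot 2π/q* using only the tracked primary peak.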